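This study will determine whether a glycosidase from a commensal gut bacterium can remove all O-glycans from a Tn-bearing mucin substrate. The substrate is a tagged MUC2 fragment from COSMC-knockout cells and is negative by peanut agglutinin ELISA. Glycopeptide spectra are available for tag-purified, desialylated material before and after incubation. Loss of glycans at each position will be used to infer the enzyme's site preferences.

We will establish the substrate's composition before scoring cleavage. COSMC loss removes a chaperone while leaving the core 1 synthase encoded, so minor core 1 may remain despite the ELISA result. A search restricted to Tn could then report complete removal while disaccharides remain attached.

Both datasets will therefore be searched from the outset with variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine, in any combination up to full occupancy.

Because evidence from other laboratories is mixed, core 1 will be tested for in this batch using the m/z 366.140 ion and precursors 162.0528 Da above all-Tn forms. Electron-transfer spectra will distinguish core 1 plus Tn from galactosylated core 3 of equal mass, and unresolved sites will be recorded as ambiguous. Unassigned hexose increments will also be examined.

Cleavage will be scored separately for each glycan, with intensities treated as approximate owing to unequal ionization. If the site comparison requires substrate devoid of core 1, we will remake it in C1GALT1-knockout cells and confirm its composition.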